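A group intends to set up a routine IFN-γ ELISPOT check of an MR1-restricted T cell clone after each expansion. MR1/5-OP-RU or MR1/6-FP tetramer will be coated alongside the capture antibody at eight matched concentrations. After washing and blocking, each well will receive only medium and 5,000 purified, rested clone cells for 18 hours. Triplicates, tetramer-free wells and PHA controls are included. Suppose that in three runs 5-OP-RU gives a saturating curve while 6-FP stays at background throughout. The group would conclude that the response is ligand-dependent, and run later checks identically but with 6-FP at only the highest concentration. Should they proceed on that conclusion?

With only purified clone cells in the wells, the stimulus has to come from the coated material. Immobilized tetramer can cross-link T cell receptors directly, and an expanded clone can generally release IFN-γ without separate presenting cells. The 6-FP tetramer supplies the same MR1 and streptavidin scaffold at matched concentrations, so its flat curve argues against a response to the scaffold or to coated protein generally. Tetramer-free wells cover spontaneous secretion left over from expansion, and PHA shows that the cells can respond.

One possibility is that some 5-OP-RU escapes the tetramer and is presented by MR1 on the T cells themselves. Washing removes unbound material, and the free ligand is unstable, but neither fact entirely excludes that route. It would matter for a claim that the cells respond only to the immobilized complex. The group claims only ligand dependence, however, which holds by either route. Similarly, tetramer might compete with capture antibody for the membrane, or crowded spots might contribute to the plateau. Those effects could shape the top of the curve, but would not create a dose-dependent response to 5-OP-RU. A nonspecific contaminant in one preparation is also a poor explanation, given washed plates and no accessory cells to relay an innate signal.

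Reducing the control would lose information if 6-FP stimulated at intermediate concentrations but not at the highest. Three complete titrations at background would already have shown no such behavior. The highest concentration is then the sensible place to watch for emerging reactivity to MR1 or the scaffold. Later checks also retain the full 5-OP-RU curve and the other controls, so a loss of sensitivity or a rise in background after expansion would remain visible.

On those results, the conclusion is justified, and the group should proceed with 6-FP at only the highest concentration.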